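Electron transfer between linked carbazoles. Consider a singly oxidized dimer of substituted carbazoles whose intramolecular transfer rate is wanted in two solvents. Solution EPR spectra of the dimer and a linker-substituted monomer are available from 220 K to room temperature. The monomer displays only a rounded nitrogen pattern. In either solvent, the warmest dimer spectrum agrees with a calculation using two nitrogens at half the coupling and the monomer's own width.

Measure the concealed proton couplings by frozen-solution ENDOR, and make the largest isotropic ones exchange explicitly with the nitrogen. With exchange negligible in this model, redetermine the monomer's residual width for each solvent and temperature, since the apparent width already contains the protons. Keep it fixed while fitting the dimer's rate.

Agreement at half coupling is no evidence that protons are dispensable or exchange is fast. Their motional narrowing may simply balance broadening from finite hopping, leaving nitrogen-only exchange simulations unreliable. Few systems have been examined, so fit both ways to gauge the difference.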